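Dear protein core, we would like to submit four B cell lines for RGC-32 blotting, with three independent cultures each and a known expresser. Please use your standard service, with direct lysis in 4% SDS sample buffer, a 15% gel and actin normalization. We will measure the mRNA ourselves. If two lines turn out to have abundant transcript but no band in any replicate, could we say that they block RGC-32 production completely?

Thank you for checking first. A claim of complete absence depends on how much of the target survives the journey from sample to detector. A systematic loss on that journey recurs in every replicate, so agreement among them can't expose it. Here, three blank lanes with even actin could all come from cells making a little RGC-32, and you would be describing a total block that doesn't exist.

Our standard buffer has this limitation. Despite its 4% SDS, it underreports RGC-32 in B cell lines. With 300 mM NaCl added, positive lines give more signal and apparent negatives can show a faint band.

Please send two equal pellets per culture, washed twice in cold PBS. We will lyse one with the salt and one without, at 50 µL per million cells, and compare them on the same blot after identical handling. If both stay blank, write "undetectable under the conditions tested". If salt reproducibly reveals a band that you can confirm by knockdown, those cells make some protein. Should it still be scarce for the amount of mRNA, use the salted buffer for proteasome inhibition and cycloheximide chases before arguing for reduced translation.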